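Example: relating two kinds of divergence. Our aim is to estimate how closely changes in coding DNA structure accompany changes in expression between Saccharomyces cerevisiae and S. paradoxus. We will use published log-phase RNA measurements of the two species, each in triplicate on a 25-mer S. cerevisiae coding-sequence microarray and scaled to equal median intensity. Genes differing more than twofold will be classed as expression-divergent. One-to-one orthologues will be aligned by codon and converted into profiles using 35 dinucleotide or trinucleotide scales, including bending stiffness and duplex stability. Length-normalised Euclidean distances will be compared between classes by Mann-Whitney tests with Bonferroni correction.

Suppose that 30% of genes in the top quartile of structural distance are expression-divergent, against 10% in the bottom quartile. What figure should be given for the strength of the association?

The array probes have a second effect here: besides reporting transcript abundance, they report how well each transcript matches S. cerevisiae. The two species differ at roughly 10% of coding positions, so a typical 25-mer has two or three mismatches to its S. paradoxus target. With roughly independent substitutions, about 28% of probes match perfectly in a gene that is 5% diverged, but only about 2% do at 15% divergence. One central mismatch can cut a short probe's signal twofold or more, so this effect is as large as your threshold.

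Median scaling removes only the average loss. Fast-evolving genes will still look underexpressed in S. paradoxus, and highly conserved genes can look overexpressed. Triplicates reproduce the bias faithfully. Meanwhile, structural distance is calculated from those same substitutions, so the top quartile will be rich in genes with the worst probe matches. Misclassifying an extra fifth or so of that quartile would produce your entire contrast, which is quite plausible even with no true association.

The 35 scales also offer little independent confirmation, since all their distances rise with substitution count. Bonferroni correction does nothing about this shared bias, and even a real association could reflect general evolutionary constraint rather than DNA structure.

The arithmetic gives a risk ratio of 3, a difference of 20 percentage points and an odds ratio of about 3.9, but none should be reported as the strength of the biological association. It is probably inflated, and the true value cannot be recovered from these percentages. Check whether the divergent calls in the top quartile are mostly lower in S. paradoxus, as mismatches predict. Then re-estimate using RNA-seq mapped to each species' own genome, or correct the array with genomic DNA hybridisations from both species. Using only identical probes also works, but will discard many diverged genes. Finally, test whether structural distance adds anything beyond nucleotide divergence.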